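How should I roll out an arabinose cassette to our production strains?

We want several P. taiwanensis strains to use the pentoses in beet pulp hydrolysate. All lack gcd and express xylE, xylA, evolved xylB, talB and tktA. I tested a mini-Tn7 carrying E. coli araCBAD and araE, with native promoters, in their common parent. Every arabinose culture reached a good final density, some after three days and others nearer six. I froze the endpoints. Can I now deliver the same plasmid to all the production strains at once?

You would probably give them all a growth defect. Good final density shows that something grew, but starts spread over days suggest that it was a mutant. Your plasmid would not carry whatever change rescued each culture.

The first suspect is araE. With your xylose module present, araCBAD alone gives good arabinose growth, and adding araE impairs it even at one copy with its own promoter. Excess expression on induction is a likely but unmeasured explanation. Not every lab sees the same behavior, so check it as follows before boosting uptake or expression.

1. Verify the gcd deletion and xylose genes in your test parent.
2. Make a second mini-Tn7 holding araC and araBAD with the native divergent promoter region. Exclude both araE and its promoter.
3. Grow independent integrants of each design on arabinose and glucose for up to a week. Note the lag, then calculate the exponential rate as the slope of ln(OD) against time. Glucose checks general health but will miss this defect.
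4. Streak your frozen endpoints and retest single colonies on 24 mM arabinose. Adapted isolates should finish growing in roughly a day or two.
5. Sequence isolates from different cultures, cassette first. Independent stops or frameshifts in the same gene are a reason to remove it. A missense change may instead adjust a necessary activity, so delete that gene to see whether growth still depends on it.
6. Put the candidate change into the unevolved parent. If it is loss of araE, your second construct already serves this purpose. Require both lag and rate to match the isolates.

Then deliver the verified cassette to the production strains. Test them at the arabinose concentration of your hydrolysate, because the entry route is unknown and dilute sugar may require added transport. If the minimal cassette fails there, try a series of weak transporter expression levels. Weakly expressed AraE and AraFGH both remain untested options.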